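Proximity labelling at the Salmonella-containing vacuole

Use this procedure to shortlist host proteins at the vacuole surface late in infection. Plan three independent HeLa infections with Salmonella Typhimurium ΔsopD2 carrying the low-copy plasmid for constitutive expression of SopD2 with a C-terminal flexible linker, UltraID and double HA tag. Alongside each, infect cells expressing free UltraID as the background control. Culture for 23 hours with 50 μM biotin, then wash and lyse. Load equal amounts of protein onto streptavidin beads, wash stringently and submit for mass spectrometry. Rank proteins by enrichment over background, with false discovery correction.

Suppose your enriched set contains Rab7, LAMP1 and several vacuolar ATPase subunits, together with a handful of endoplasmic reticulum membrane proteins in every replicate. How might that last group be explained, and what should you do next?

The linker, ligase and HA tags could do more than report on SopD2, since they might hinder its secretion or misdirect it. However, its secretion and membrane-targeting information lies mainly at the N-terminus, and UltraID is small and attached at the other end. Mistargeting would need to place a substantial pool on the endoplasmic reticulum (ER), whereas Rab7, LAMP1 and the vacuolar ATPase indicate delivery to the expected compartment. These markers don't prove full function, but they make serious mistargeting unlikely.

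Biotin supplies the reaction and also sets its time window. Over 23 hours, labelling accumulates from the onset of effector delivery, so hits need not have been neighbours at harvest. Even with constitutive expression, though, delivery awaits the SPI-2 secretion system, and increasing bacterial numbers should weight the signal towards established vacuoles. This limits precise timing without undermining the shortlist.

Lysis and bead capture can bring along sticky membrane proteins and naturally biotinylated carboxylases. Both also occur in the infected control, and stringent washing removes most indirect binders. Free UltraID is an imperfect match for a membrane-bound enzyme, but indiscriminate membrane labelling should yield a broad mixture of organelles, rather than the same few ER proteins beside vacuolar markers.

The likeliest explanation is therefore real proximity at contact sites between the ER and the vacuole or its tubules. Such contacts are normal for late endosomal membranes and span roughly 10 to 30 nm, putting bridging proteins within labelling reach. Keep these hits, prioritising those with cytosol-facing domains and tethering or lipid-transfer roles. Next, image them at endogenous levels with bacteria and LAMP1 in a wild-type infection, which will distinguish vacuole contacts from contacts with other endosomes. A short, late biotin pulse can refine the timing, and depleting confirmed candidates can test their contribution to the vacuole.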